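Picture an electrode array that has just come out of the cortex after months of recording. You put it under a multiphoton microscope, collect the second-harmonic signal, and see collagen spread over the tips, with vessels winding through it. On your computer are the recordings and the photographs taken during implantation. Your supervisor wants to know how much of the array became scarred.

You will want to count the covered tips. But what else contains collagen? The pia does, and it can peel away with the device and end up over tips that were in cortex. Erasing the vessels will not save your count, because the membrane between them is collagenous as well.

Instead, use the vessels as a map. Draw the electrode grid on the photograph taken before insertion. Trace the vessels on the explant, looking at the tips, and mirror your drawing, because the surgeon looked from the opposite side. If the paths coincide, you have membrane that predates the implant. The evidence behind this approach is limited, so slide and rotate your drawing to see whether the fit deteriorates.

Now, did those tips ever get through the pia? Ask their recordings. Large spikes right up to the end support penetration, with the membrane moving at removal. Silence gives you no answer.

Finally, keep that pia out of your scar count, search separately for new growth, and label whatever you cannot assign as unresolved.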